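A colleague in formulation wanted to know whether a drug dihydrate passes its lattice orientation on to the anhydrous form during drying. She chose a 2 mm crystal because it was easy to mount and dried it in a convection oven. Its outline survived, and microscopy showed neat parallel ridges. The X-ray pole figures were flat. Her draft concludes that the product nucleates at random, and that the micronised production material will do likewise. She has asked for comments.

The extension to micronised material is unsupported, because crystal size can change the mechanism. Gypsum illustrates the danger. Millimetre pieces keep their outline and look ordered outside, yet become essentially random within, probably because retained water dissolves the parent and precipitates new crystals. Micrometre grains lose their water readily and keep their orientation. Circulating oven air cannot drain a crystal's interior, and penetrating X-rays mostly report on that interior.

The most useful addition would be a sample ground to micrometre size while still the dihydrate. Dry it in a thin layer alongside another large crystal, and confirm conversion against the theoretical water loss. Collect brief, low-dose electron diffraction patterns from several individual grains, watching for fading spots, since organic crystals damage easily. If an originally single grain gives one anhydrate spot pattern throughout, inheritance is supported.

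Also inspect a partly dried large crystal in transmitted light for cavities and disordered growth. This drug may behave differently from gypsum, so let these checks decide. Meanwhile, restrict the conclusion to the crystal measured.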